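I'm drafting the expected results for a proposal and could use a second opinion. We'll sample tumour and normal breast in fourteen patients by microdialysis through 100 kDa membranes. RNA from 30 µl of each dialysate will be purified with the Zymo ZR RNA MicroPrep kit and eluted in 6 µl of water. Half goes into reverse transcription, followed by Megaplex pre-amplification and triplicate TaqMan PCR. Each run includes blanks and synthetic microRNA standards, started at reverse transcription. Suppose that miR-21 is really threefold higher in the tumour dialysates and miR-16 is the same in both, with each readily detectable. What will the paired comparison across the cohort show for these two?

My first thought is that the standards enter at reverse transcription, so they can't see extraction losses. With so little RNA and a 6 µl elution, recovery will vary between tubes, and pre-amplification will add variation that triplicate PCR wells won't remove. Could that hide the difference or invent one?

A threefold change is about 1.6 cycles. If I assume, roughly, that these steps give each tumour-minus-normal difference a standard deviation of one cycle, fourteen pairs give a standard error of about 0.27 cycles. The effect is then about six standard errors. The scatter would have to approach two and a half to three cycles before detection became a coin toss. That means routine five- to eightfold discrepancies within pairs, which I think unlikely for readily detectable targets. Random losses also have no preferred direction, so they shouldn't produce a consistent miR-16 shift.

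Next I wonder about systematic bias. Pre-amplification can favour one assay over another, but I'm comparing each microRNA with itself, so that largely cancels. Tumour dialysate could extract or amplify differently, but both fluids have the same perfusate base, have crossed the same type of membrane and are column-purified. I see no reason for a bias approaching threefold, and a general one would show in miR-16. A synthetic spike added before extraction would document recovery, although the prediction doesn't depend on it.

I'd therefore write that miR-21 is expected to be about threefold higher in tumour dialysate, appearing about 1.6 cycles earlier and reaching significance in the paired comparison, while miR-16 shows a ratio near one with no consistent difference. With my assumed scatter, the 95% intervals would be roughly 2 to 4.5 for miR-21 and 0.7 to 1.5 for miR-16. An occasional pair may look flat or reversed without changing the cohort result.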